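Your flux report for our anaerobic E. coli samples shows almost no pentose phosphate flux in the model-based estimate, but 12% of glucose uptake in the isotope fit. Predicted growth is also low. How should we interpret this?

I would trust the isotope estimate more, provided the fit is good and its confidence interval excludes zero. It reflects measured labelling, whereas the model picks the most efficient route under its assumptions. There are three explanations to check, in this order.

- The model's ATP costs may be too high. Maintenance values fitted aerobically absorb any overestimate of respiratory ATP yield and can suppress anaerobic growth, which also lowers demand for NADPH and ribose. Refit both the growth-associated and non-growth terms to your anaerobic rates, after checking glucose uptake and the dry weight conversion. The anaerobic total may be much lower and nearly independent of growth rate, but this may not hold for every strain or condition, so check it with the test below.
- The model may make NADPH elsewhere, usually through the transhydrogenase PntAB. Run flux variability analysis at 95 to 100% of optimal growth. If 12% falls within the range, the model simply cannot distinguish the routes.
- The isotope estimate may be poorly constrained. If its interval is wide, repeat with [1,2-13C]glucose, which resolves this branch well.

The quickest test is to fix growth, uptake and secretion at their measured values, release the maintenance constraints and maximise ATP hydrolysis. If the available ATP is below the original requirement, the energy assumptions need revising. If pentose phosphate flux stays near zero at the correct growth rate, look at NADPH supply.

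Make sure both figures describe the oxidative branch on the same basis, since net non-oxidative flux can legitimately be tiny. Meanwhile, report the measured growth rate and the 12% with its interval.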